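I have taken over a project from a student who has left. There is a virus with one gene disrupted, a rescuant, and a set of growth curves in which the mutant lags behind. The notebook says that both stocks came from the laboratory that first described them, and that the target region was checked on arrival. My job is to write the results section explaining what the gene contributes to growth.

Before I write "because", I need evidence that these viruses differ only at that gene. The arrival check cannot supply it. Passage, plaque purification or mislabelling can leave even an expert's pair a dozen or more protein changes apart, and further curves would reproduce the consequences. Nobody can give me reliable odds, so I will look.

I will send the assayed stocks for whole-genome sequencing without growing them further, adding the parent if I find it. Against one reference, I will check the edit's limits and identify substitutions, indels, missing segments and foreign sequence, flagging unreadable repeats. My table will show coding effects and frequencies, calculated as variant reads over total reads per site. Away from the repair, the mutant's near-fixed variants should essentially all reappear in the rescuant.

If nothing else separates them, I can blame the disruption, including any effect on nearby genes. Extra differences would mean remaking and resequencing the pair from one clone. Today's draft will give the measured lag and say that, with only the target verified, other causes remain open.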